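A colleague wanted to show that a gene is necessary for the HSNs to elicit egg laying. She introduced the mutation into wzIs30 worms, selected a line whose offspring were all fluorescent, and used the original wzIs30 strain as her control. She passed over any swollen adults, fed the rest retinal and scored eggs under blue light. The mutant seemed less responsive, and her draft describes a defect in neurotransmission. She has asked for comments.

The conclusion is premature because both lines are homozygous for wzIs30. At that dose, the transgene interferes with HSN development in some individuals, which should reduce evoked laying whether or not transmission is impaired. Her control accounts for this only if the mutation leaves susceptibility unchanged. That is unsafe to assume, as HSN-expressed transgenes have tended to disrupt these neurons in one neuropeptide mutant.

Skipping swollen adults does not settle the matter. If the mutation causes egg retention, she has also removed her most affected mutants and compared differently selected populations.

She should repeat the work with heterozygotes, which ordinarily have well-formed HSNs and respond readily to light.

1. She needs four genotyped parents: mutant and wild type, each with two copies of wzIs30 and with none. All must be homozygous for lite-1(ce314) and lin-15(n765ts).
2. She should put transgenic mutant males with nontransgenic mutant hermaphrodites, and set up the corresponding wild-type mating.
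3. From each plate, she should take late L4 hermaphrodites showing YFP. Since only the father carries the marker, these must be heterozygous cross progeny.
4. She should keep them on all-trans retinal for 24 hours, with siblings on retinal-free plates as controls.
5. She should score about 20 per group through 60 seconds of blue light, noting egg number, delay to the first egg and the proportion laying nothing.
6. She should view the HSN cell bodies, processes and synapses at the vulva in every genotype, including any rescued line.
7. She should remake the crosses for each repeat, since propagating heterozygotes restores homozygotes.

Her interpretation may well survive. The damage has only been described qualitatively, and its effect on counts is unknown. A deficit in heterozygotes with normal anatomy would support a signaling role. If their HSNs are still malformed, the draft must allow for a developmental explanation.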